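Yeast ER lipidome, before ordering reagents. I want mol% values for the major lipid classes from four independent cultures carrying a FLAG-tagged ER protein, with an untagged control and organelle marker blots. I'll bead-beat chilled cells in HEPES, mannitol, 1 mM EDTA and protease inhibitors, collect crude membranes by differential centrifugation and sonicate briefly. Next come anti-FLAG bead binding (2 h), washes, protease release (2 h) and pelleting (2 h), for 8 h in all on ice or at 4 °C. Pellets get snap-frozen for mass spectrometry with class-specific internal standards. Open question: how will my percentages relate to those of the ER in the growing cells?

Mol% values tolerate loss of whole vesicles, so low yield alone won't distort them. The main question is whether lipids change during the 8 hours, since protease inhibitors don't stop lipases. Cold slows those enzymes severalfold or more, EDTA suppresses the metal-dependent ones, and lysis dilutes the cofactors needed for synthesis. Pelleting and washing then remove most soluble enzymes and transfer proteins, while phospholipids leave bilayers very slowly on their own.

Some hydrolysis can still occur, but its effect depends on pool size. As a rough illustration, losing 2% of a class present at 30 mol% leaves 29.4, although the 0.6 released could double a scarce product. That warrants care with lysolipids and phosphatidic acid, but would barely move the abundant classes. Internal standards handle differences in extraction and ionization, and the blots and untagged control check purity.

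Provided those checks are clean, my major-class percentages should be a good approximation of the ER in the growing cells, probably within a few percentage points.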